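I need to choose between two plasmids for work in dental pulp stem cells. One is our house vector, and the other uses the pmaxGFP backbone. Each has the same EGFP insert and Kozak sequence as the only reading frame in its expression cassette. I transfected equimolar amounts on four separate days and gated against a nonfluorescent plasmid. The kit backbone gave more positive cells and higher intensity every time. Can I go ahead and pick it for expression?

Yes, pick the kit backbone. Such a ranking can mislead when the plasmids encode different GFPs, even close relatives, because the dimmer reporter leaves more expressing cells hidden in autofluorescence. Both of yours carry the same EGFP with the same start context and position, so the difference reflects the vectors and no recloning is needed. Divide the house vector's percent positive by the kit backbone's within each day, do likewise for intensity, and report those ratios with their spread as a difference in expression.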